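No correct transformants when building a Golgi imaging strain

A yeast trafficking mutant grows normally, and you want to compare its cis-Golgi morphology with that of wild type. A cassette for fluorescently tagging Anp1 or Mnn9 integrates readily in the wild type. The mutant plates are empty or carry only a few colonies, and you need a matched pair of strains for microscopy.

Likely cause: The tag may slightly weaken a mannosyltransferase that the mutant can no longer spare. Forcing the construction is unwise, because faulty recycling can also deplete these enzymes from the Golgi. Even a small, tolerated tag could then falsely suggest lost cisternae.

Remedy: List the mutant's trafficking, glycosylation and wall defects, and pick a marker outside those pathways. Exclude Vrg4, which supplies the same enzymes. Prefer a protein already tagged in your mutant, such as Yol107w with 3×EGFP in ecm9Δ. A red version needs separate validation.

Transform both strains together, with SEC7 as a tagging control. Switch candidates if yours alone fails, and only in the mutant. Distrust rare survivors, which may carry suppressors or shortened tags.

Verification: Colocalize the replacement with Anp1 in wild type. In both strains, compare it with late Golgi Sec7 and measure total and punctate fluorescence before counting. Confirm that restoring the gene reverses any difference.

Limits: This advice rests on one deletion in one background. To establish lethality, tag a heterozygous diploid and dissect tetrads.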